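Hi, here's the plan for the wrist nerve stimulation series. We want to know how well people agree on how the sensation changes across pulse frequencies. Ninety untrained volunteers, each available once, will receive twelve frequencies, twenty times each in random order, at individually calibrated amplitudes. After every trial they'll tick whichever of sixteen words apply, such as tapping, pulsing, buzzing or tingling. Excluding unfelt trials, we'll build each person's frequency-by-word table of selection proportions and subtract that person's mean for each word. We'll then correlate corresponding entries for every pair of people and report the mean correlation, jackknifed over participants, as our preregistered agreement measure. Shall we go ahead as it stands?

Each cell in a participant's table rests on up to twenty trials, giving a standard error of at most about 0.11 when all are felt. That noise will lower correlations somewhat, but should not conceal substantial changes with frequency. Random order spreads adaptation across frequencies, and amplitude calibration should limit unfelt trials. The 4,005 pairwise correlations are not independent, but jackknifing over participants handles that.

Correlating corresponding entries also requires that a given word mean the same thing to everyone. Trained sensory panels achieve this by practising with reference stimuli. These volunteers are untrained and are describing an unfamiliar electrical sensation with overlapping words.

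Consider two people who both feel discrete beats merge into a continuous sensation at exactly the same frequency. One switches from tapping to buzzing, and the other from pulsing to tingling. Their tables vary in entirely different columns, so their correlation is zero despite an identical transition. Subtracting each word's mean removes a general fondness for that word, but cannot align synonyms. Nor do ninety participants help, since they only estimate the same depressed value more precisely. A low result could therefore reflect either different perceptual changes or different vocabularies.

The planned trials can separate these possibilities. For each person, the distances between the word profiles at every pair of frequencies give 66 values describing which frequencies feel alike and where the sensation shifts. Correlating those values between people gives the pair above perfect agreement, although it cannot establish that the sensations have the same quality.

As it stands, the measure risks seriously understating agreement about how the sensation changes. Data collection can go ahead unchanged, but the preregistration should first make the mean correlation between these distance patterns the primary measure, with the same jackknife, and retain the original statistic as agreement in wording.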